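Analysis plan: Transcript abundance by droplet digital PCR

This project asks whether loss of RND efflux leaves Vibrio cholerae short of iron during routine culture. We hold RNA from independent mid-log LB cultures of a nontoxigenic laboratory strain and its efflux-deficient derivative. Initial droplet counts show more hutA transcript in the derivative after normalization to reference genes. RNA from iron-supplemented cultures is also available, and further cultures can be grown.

The primary analysis will compare *hutA*, *irgA*, *tonB1* and *vibF*, using normalized mutant-to-parent ratios with confidence intervals across cultures. We will repeat it with *cpxR* deleted from both strains and measure *cpxP* to track envelope stress. Precise counting cannot identify a regulator, and efflux loss in LB can raise *hutA* through CpxR without changing other Fur targets. Because that evidence covers one background, we will test it in ours.

An isolated *hutA* increase that disappears without CpxR will be classified as Cpx induction, with no evidence of iron limitation in LB. Several increases persisting without CpxR will support Fur derepression. Mixed patterns or wide intervals will leave iron status undetermined.

To verify responsiveness, all four strains will receive 130 µM dipyridyl for one hour, with and without equimolar iron.

The existing iron-supplemented samples will not decide the classification. Iron turns Cpx off, as does eliminating siderophore synthesis, so both hypotheses predict fewer *hutA* copies. Conclusions will not extend to other media or to iron within respiratory proteins.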